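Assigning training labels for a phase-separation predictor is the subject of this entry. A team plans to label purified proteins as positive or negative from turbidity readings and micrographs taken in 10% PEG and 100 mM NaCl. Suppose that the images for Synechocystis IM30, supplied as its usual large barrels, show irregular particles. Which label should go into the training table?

Withhold the negative label and retest the protein disassembled. IM30 aggregates under these conditions when assembled, but forms droplets once its barrels are disrupted, so a plain negative would misinform the predictor. Repeat the assay with 32 µM protein in 20 mM HEPES, pH 7.6, keeping the PEG and salt and including 3 M urea in the final mixture. Judge shape by differential interference contrast at fifteen minutes, as either product raises turbidity. Confirm with the assembly-defective IM30* mutant without urea, and enter droplets as "condenses when disassembled".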